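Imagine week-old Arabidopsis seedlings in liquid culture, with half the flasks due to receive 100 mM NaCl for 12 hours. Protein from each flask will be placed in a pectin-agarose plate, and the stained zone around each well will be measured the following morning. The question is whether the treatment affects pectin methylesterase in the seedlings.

The natural first move is to divide treated by control activity and read a ratio near one as no effect. But follow how a zone forms. Its area is A = f(E, S), where E is the enzyme loaded and S represents its surroundings in the gel. Comparing f(E treated, S) with f(E control, S) varies only the extract. Expect similar areas, which say nothing about changing S.

It follows that we must also fix E and vary S. Load 5 µg of one control extract onto gels supplemented with water or 100 mM NaCl, matching buffer volumes and including boiled controls. Stain after overnight incubation at 37°C. Added salt strongly raises the reading without any new enzyme.

Neither comparison contains the seedling's own pectin, so a third is required. Extract each group's alcohol-insoluble residue in boiling water, blot 5 µg sugar, and probe with calcium-supplemented 2F4 and with LM18. Treatment strengthens these de-esterification signals. Stimulation of resident enzyme could explain this, as could altered pectin solubility. Hence report the original ratio as extractable activity, and judge "no effect" only with all three comparisons in hand.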